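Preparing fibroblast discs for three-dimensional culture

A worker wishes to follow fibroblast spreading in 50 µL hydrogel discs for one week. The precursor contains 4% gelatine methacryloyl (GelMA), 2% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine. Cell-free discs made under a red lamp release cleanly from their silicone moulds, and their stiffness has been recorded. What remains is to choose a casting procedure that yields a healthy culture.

The cells must stay cold until unreacted DMA has been washed away. A brief exposure can solidify a disc while leaving most of the monomer free. DMA is much more harmful at 37 °C than at 4 °C, probably because uptake is faster. Consequently, bench curing followed by warm rinses can kill half the cells or more, however briskly it is done.

Begin by bringing the lamp enclosure, moulds and wash medium to 4 °C. Limit DMA to about 2%. Dissolve the GelMA warm, and use cell-free precursor to learn how far it can be cooled and still be pipetted. Harvest cells immediately before each batch, since hours of waiting harm them even on ice. Add them to the cooled precursor and cast at once.

Cure at 4 °C, initially for ten minutes at 625 nm and about 44 mW/cm². Cooling slows the reaction and also sets GelMA physically, which can disguise a poor cure. Accept the exposure only if a cell-free disc withstands an hour at 37 °C.

Next, wash each disc once or twice for ten minutes in about 3 mL of medium, still at 4 °C. Thicker pieces may require longer. Supply fresh medium, and only then transfer the discs to the incubator.

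Hold the chilling period constant and remeasure stiffness, including that of any room-temperature control. This recipe ends up similarly stiff either way, but 7–15% GelMA with initiators such as LAP or Irgacure becomes stiffer when chilled first.

Finally, assess viability and spreading on days 0, 1 and 7. Immediate staining misses delayed death, and roughly a third of the cells may be dead on day one in a culture that later recovers.

The evidence covers only one fibroblast line and one chemistry, and the separate contribution of cold washing is unknown. Include a room-temperature control, and check other cells for cold tolerance.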